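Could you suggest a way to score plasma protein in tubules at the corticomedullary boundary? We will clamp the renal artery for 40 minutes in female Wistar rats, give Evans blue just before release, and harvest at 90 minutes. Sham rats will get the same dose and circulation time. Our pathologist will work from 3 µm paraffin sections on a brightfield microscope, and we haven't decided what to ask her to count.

Most people would worry that the dye colours healthy kidney too, but your matched shams will show that background. I would think more about the move from a solid organ to a nearly transparent shaving of it. Colour that dominates the first can be undetectable in the second. Thinness and washout during embedding are plausible reasons, although unproven.

In your model, it is the escaped dye that can drop from view, even without a counterstain. Your pathologist could see bright blue vessels beside clear tubules and report an intact boundary zone when albumin is nearly everywhere in it.

Ask her to count albumin-immunostained tubules. Blue on these slides tells her where blood arrived after injection, and the dye is useful for leak when you photograph the bisected kidney. Quench endogenous peroxidase, then start with rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C. Follow with peroxidase secondary at 1:400 for 50 minutes and five minutes of DAB. Run no-primary and DAB-only slides from injured kidneys, since heme can turn them brown by itself. She should ignore vessel contents and fine droplets, and give you the percentage of boundary tubules with stained lumens or diffusely stained cells.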